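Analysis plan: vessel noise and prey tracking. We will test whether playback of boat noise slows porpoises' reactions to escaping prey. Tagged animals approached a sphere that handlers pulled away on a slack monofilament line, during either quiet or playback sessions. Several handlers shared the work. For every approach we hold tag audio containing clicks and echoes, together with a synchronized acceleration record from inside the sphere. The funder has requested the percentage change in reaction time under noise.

Time zero for every trial will be the reversal of target range in the porpoise's own echoes. We will stack click-aligned echo envelopes into an echogram and mark the apex of the target's V-shaped trace. Gradual or obscured turns will be excluded, with exclusions reported by condition.

Accelerometer onset is unsuitable because it registers line tightening and sphere rotation, which leave the echo almost unchanged. These can add roughly 100 ms, about as much as the reaction itself. Even a constant lead could therefore halve the percentage effect, and differences in slack between sessions could create a false one. We will measure the lead in both conditions.

The accelerometer will supply pull strength as a covariate, since harder pulls tend to bring large responses sooner. Strength will be gravity-free root-mean-square acceleration over the 500 ms following the first transient.

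For each condition, latency will be the first 50 ms bin after zero in which the proportion of positive inter-click interval changes exceeds chance, estimated from 1,000 random trial pairings. We will report 100 × (noise latency − quiet latency) / quiet latency, noting the coarse bin resolution.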